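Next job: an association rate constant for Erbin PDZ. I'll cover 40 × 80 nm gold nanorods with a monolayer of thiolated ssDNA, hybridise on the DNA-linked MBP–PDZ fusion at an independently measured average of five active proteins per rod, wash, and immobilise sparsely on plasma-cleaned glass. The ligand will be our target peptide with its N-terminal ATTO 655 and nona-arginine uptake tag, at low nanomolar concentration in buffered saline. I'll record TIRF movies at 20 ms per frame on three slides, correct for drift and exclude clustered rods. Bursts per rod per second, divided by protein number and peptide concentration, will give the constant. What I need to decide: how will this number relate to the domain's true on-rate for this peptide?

A burst tells you that an ATTO 655 molecule lingered in a rod's enhanced field, whatever was holding it there. Your peptide carries nine arginines, and each rod carries roughly a thousand or more DNA strands alongside just five PDZ domains. Oligoarginine binds DNA well, and physiological salt weakens that attraction without abolishing it, especially in a dense brush with tens of thousands of phosphates. Rods with no protein should therefore burst too.

For scale, a rough on-rate of 10⁶–10⁷ M⁻¹ s⁻¹ at 2 nM would give five domains only 0.01–0.1 events per second. Diffusion brings roughly a hundred peptides to each rod per second, so if just one encounter in a thousand lasted a frame or two, the background would match or exceed your signal. Plasma-cleaned glass is also negatively charged and will adsorb the peptide. Selecting bright bursts at rod positions rejects much of that, but cannot reject binding to the coating. Missed short PDZ events would bias the count downwards, though probably by much less.

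Your number will most likely overestimate the true on-rate, possibly by orders of magnitude, and mainly report tag binding to DNA. Use a peptide without the nona-arginine tag, then compare against DNA-coated rods lacking PDZ and compete with excess unlabelled, untagged peptide. Calculate the constant from the PDZ-dependent, competable events. Background subtraction alone would not rescue the tagged peptide, because its accumulation in the brush also changes the concentration that the domains experience.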